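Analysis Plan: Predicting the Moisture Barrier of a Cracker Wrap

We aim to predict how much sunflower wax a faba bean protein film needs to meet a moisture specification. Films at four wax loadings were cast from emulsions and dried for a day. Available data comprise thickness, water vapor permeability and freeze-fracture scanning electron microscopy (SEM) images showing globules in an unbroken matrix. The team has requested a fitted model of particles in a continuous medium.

Model selection will wait until the wax has been located. Vapor can bypass isolated particles but must cross a continuous layer, so the wrong geometry could give the wrong loading. Our fracture images mainly show topography and cannot exclude wax-rich faces.

1. We will recast every loading under unchanged conditions, staining the wax with Sudan III before emulsification.
2. As the primary test, we will inspect cross-sections by differential interference contrast microscopy at about 200×. A lipid-free film will help distinguish dye bands from edge artifacts.
3. We will survey several SEM fields on each face at 1000–2500× for wax deposits. The underside will receive equal attention, since upward creaming does not exclude wax there.

If dye extends through the thickness and the surfaces agree, we will fit the particle model. If bands accompany globules, we will treat the film as partly stratified. For continuous bands, we will use resistances in series: total thickness divided by overall permeability equals the sum of each layer's thickness divided by its permeability. Because layering may change with formulation and drying, we will cast and test the predicted recipe.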